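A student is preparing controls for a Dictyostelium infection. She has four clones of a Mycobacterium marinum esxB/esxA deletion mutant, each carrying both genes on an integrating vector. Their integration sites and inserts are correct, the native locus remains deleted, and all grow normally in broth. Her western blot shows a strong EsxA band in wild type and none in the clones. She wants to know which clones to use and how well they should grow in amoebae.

Intracellular growth appears to need less EsxA than a blot can detect. A strong wild-type band shows only that wild-type amounts are visible. All four clones therefore remain candidates, and the provisional expectation is growth near wild type. Predicting mutant-like growth could be wrong by almost the entire difference between those strains.

Choose two or three clones in advance and report each. Infect beside wild type and the mutant at similar starting loads, following bacterial fluorescence for about 72 hours at 25°C in at least three independent experiments. Divide each curve by its initial value. Using fold changes at a preselected time, calculate rescue as (complement − mutant)/(wild type − mutant). Accept a clone whose rescue is reproducibly above zero and approaches one.

Describe expression separately, using long exposures for both proteins and diluted wild-type lysate to establish the detection limit.

Direct evidence for rescue without a band is limited, and the minimum EsxA requirement is unknown, so the infection must confirm each clone. Restored growth does not establish normal secretion.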